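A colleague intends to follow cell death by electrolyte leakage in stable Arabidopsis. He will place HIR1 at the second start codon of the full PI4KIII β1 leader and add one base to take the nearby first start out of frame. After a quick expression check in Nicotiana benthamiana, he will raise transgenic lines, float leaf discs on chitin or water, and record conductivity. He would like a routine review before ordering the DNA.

The conductivity assay needs healthy tissue at time zero, and this construct puts that at risk. A lone frameshift in this leader permits expression without elicitor, and incomplete designs carrying a cell-death protein cause fitness costs, including lesions, in Arabidopsis. His water controls could already be damaged. The likeliest source of the leak is scanning that continues beyond the first start.

He should make three changes together within the 576-nucleotide leader: a strong Kozak context just before the first start, a spacer of five histidine codons, and one thymine to offset the frame. The starts will then be separated by 19 nucleotides. Improving only the context or only the spacing leaves some expression. The junction must contain no extra start, nor a stop in the first frame before HIR1.

That cassette responds to chitin and carries HIR1 in Arabidopsis without lesions. Some resting HIR1 remains detectable in infiltrated N. benthamiana, so he should assess tightness by blotting mock and elicited tissue from the stable lines. I recommend revising the junction before placing the order.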